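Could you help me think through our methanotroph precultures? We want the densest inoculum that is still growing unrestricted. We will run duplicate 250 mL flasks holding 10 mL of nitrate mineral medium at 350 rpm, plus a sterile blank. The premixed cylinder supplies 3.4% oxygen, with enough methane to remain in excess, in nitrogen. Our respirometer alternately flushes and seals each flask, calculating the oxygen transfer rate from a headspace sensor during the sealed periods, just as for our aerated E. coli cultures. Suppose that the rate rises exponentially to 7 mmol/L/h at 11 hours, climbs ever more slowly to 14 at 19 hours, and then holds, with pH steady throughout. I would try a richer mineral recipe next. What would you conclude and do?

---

A richer recipe makes sense if the slowdown at 11 hours cannot be due to oxygen. Aerated E. coli cultures encourage that belief, because they usually grow exponentially until they meet a sharp transfer ceiling. Here the bend comes at half the final rate, but nobody has measured how much dissolved oxygen these cells need.

At 3.4% oxygen, saturated medium holds roughly 40 micromolar. The plateau of 14 mmol/L/h scales to about 86 in air, a plausible transfer capacity for such a small, vigorously shaken volume. If 14 is near the ceiling, then a rate of 7 already uses half the driving force, leaving about 20 micromolar. The same fraction of capacity in air would leave over 100.

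Twenty micromolar would saturate a respiratory oxidase. However, methanotrophs are known to need oxygen for methane monooxygenase too, and its affinity can be considerably poorer. Growth could therefore begin slowing well below the transfer ceiling. Each increase in biomass would lower dissolved oxygen further, slowing each cell while total uptake crept upward. That would produce the long shoulder described.

A shortage of copper, iron or nitrate could also bend the curve. Yet exhaustion would more often end in falling respiration, and a mineral limit would have to land near the expected transfer ceiling by coincidence. Steady pH argues against a pH effect, and methane is in excess. Sealing is unlikely to explain much either, since the headspace holds about 0.33 mmol of oxygen, of which five sealed minutes at the plateau would consume under 4%.

Oxygen restriction is thus the likely cause of the plateau and, somewhat less certainly, of the first bend. Keep the recipe and harvest at about 10 hours, just before the rate reaches 7 mmol/L/h, because the later rise is already restricted growth. In the next run, include flasks holding 20 mL of the same medium. An oxygen limit predicts that both bend and plateau will fall to lower rates per litre, whereas an unmoved bend would justify revisiting the minerals.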